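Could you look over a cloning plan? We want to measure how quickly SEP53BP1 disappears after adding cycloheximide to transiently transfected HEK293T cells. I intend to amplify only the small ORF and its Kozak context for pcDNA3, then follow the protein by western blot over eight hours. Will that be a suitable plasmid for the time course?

Expect no band even at time zero with that insert. It produces plenty of mRNA in these cells but no detectable SEP53BP1, which you could mistake for very fast turnover.

Extend the insert to include the V3 transcript's entire native leader, about 400 nucleotides, and replace both upstream AUGs with GCG. The native sequence rescues expression, and removing those AUGs raises it further. Keep its full length, since shorter pieces yield less and a generic spacer won't substitute. Run your chase with this redesigned plasmid.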